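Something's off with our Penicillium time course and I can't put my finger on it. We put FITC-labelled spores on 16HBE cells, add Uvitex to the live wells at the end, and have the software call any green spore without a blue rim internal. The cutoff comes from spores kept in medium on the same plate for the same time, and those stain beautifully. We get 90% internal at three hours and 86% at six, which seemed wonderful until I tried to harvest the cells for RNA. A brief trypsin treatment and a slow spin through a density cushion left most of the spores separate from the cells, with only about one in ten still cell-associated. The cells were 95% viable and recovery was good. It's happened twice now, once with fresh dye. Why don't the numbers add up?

Most likely the imaging is calling external spores internal, and the harvest is nearer the truth. Your rule treats any failure to stain as uptake, and your control only shows that spores stain well when no cells are present. Fresh dye would not fix that.

There are three explanations worth separating:

- Most likely, the cutoff does not transfer to wells with cells. Aspergillus spores on airway cells can stain weakly with calcofluor while still outside, possibly because the cells hold back germination and leave less stainable wall. Time-matched spores in medium keep developing and set the bar too high. Uvitex is a similar dye, so check for this in your Penicillium by comparing the size and brightness of visibly external spores with your controls. Background and focal height also differ, so use local background subtraction.
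- Spores on the monolayer may be shielded from Uvitex. They could be coated with cell secretions, or lodged in surface pockets or between cells, and 16HBE form tight junctions that restrict dye access. Trypsin would release them. More washing and longer, cold staining may help, as may brief EGTA treatment to open junctions.
- The harvest may undercount, if heavily loaded cells break or pellet with the free spores. Good viability and recovery make this less likely, and counting before the cushion would check it.

The quickest test is to stain a well as usual, image it, then trypsinize and restain the whole suspension without spinning. If most spores are now free, with the cells intact, they were very probably outside. Turning blue suggests shielding or an imaging problem, while staying dim suggests the spores themselves stain poorly. If most are still unstained within cells, look at the cushion step.

On the next plate, measure uptake by position. Fix, label membranes with red wheat germ agglutinin at 5 µg/mL for 30 minutes, and take confocal z-stacks through the whole cell. Count 100 to 200 cell-associated spores per well, calling them internal only when fully enclosed in side views.

Spores added to cells at 4 °C or to lightly fixed, washed cells should score close to zero internal, but passing these controls does not validate Uvitex, since dimming may need active cells. Also incubate spores in cell-conditioned medium with matched serum, where loss of staining would point to a secreted coating or germination inhibitor.

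I would not interpret 90% versus 86% as uptake, and bear in mind that your RNA may come largely from exposed cells that contain no spores.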